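Octanol hardly dissolves in water, which is probably why it suits the blood glutathione assay I have been reading about. More soluble extraction solvents seem to linger in the sample and slow the measuring enzyme, so results fall below those of unextracted standards. I take from this that anything introduced upstream may still be acting at the readout.

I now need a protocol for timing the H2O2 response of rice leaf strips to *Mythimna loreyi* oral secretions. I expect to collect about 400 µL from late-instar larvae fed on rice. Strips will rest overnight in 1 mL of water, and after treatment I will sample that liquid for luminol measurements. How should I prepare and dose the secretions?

I would be adding a material for one purpose and then carrying it into a reaction that has another. The secretion is my equivalent of the solvent, and light output is my enzyme rate. If it interferes, my curve will sit too low, and I could decide that the leaves never respond.

That does happen with this species: crude secretions cut luminol emission even at 1:500, and the strips' burst can disappear from view. I can't substitute another liquid as the blood analysts do, because the secretion is what I am studying. Diluting would weaken its effect on the leaves, and I have little reason to trust heat. Fortunately, dialysis is known to relieve the suppression and leave elicitor activity behind.

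I will spin out debris, note the volume, and dialyze the unheated supernatant at a 3.5 kDa cut-off, overnight in several changes of cold water. For a final 1:100, each tube gets 10 µL of the retained fraction, multiplied by recovered volume over starting volume. I will measure beforehand and at one, three and five hours, with water-treated strips alongside.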